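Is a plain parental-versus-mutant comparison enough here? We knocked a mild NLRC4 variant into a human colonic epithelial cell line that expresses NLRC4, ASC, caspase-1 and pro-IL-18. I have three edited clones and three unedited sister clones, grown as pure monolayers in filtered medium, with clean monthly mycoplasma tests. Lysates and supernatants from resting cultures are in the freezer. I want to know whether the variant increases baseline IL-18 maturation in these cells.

**Best answer:** Compare the edited and unedited clones directly, in the same assay run. Normalize IL-18 to total cell protein, treat clones as your replicates, and require a stronger 18 kDa cleaved band before claiming increased maturation.

In mouse intestine, commensals can induce enough IL-18 in both genotypes to hide a mild mutation, which is why germ-free groups are added there. Your pure monolayers have no microbiota to create that background, so your design is fine. Go ahead, and report the result as applying to this cell line.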